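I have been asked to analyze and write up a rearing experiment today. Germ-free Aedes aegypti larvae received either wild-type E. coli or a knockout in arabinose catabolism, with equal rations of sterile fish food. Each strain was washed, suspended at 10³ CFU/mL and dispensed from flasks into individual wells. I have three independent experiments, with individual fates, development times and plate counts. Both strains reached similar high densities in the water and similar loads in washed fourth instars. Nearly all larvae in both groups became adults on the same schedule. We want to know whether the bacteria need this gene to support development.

Before I accept a normal result, I should ask whether anything could have hidden a defect. That can happen when wells start near 10⁸ CFU/mL. Larvae digest bacteria, and so many cells raised in rich medium probably supply nutrients that a mutant could not provide while living on fish food.

These wells started at 10³ CFU/mL, a hundred-thousandth of that dose, and the cells were washed. Nearly all the bacterial biomass was therefore made in the wells, on the larval diet, without the gene. The counts also show that the knockout multiplied and colonized. I can read the result at face value, with no need for another rearing.

I will fit the usual binomial mixed model for adulthood, with strain as a fixed effect and experiment and flask as random effects. I will report the strain effect with its confidence interval, so readers can see how large a defect remains possible, and tabulate development times, stalled larvae and pupal deaths. The write-up will say that this gene was not required to support development on this diet.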